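Anyone mapping a fish retina would assume that few stained cells means few cells. Yet I read that leftover eye jelly weakens staining beneath it, probably breaking a continuous band of neurons into apparent patches.

Bacterial protein purification offers something similar. A wall-digesting enzyme given to intact cells probably misses poorly accessible wall, whose fragments carry contaminants into the product. Digesting after detergent lysis can help. Both treatments seem limited by what covers their targets.

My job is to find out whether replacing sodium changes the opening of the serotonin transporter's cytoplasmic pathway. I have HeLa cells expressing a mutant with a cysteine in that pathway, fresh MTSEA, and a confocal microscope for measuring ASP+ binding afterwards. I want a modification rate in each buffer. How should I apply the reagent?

My target is covered too, so a slow reaction could just mean slow delivery. MTSEA is my stain or enzyme, and the plasma membrane obstructs it. I would underestimate rates and might call an open pathway closed. Unlike the purifier, however, I cannot dissolve the membrane, because I need to image it.

Even millimolar MTSEA can inhibit only partly in underpermeabilized cells. I will first try digitonin from zero to beyond 25 μg/mL, each with five-minute exposures to 1 μM to 5 mM MTSEA and a reagent-free control. I want the lowest dose giving maximal inhibition with membrane binding preserved. Only then will I compare rates, changing ions during modification and washing into a common assay buffer.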